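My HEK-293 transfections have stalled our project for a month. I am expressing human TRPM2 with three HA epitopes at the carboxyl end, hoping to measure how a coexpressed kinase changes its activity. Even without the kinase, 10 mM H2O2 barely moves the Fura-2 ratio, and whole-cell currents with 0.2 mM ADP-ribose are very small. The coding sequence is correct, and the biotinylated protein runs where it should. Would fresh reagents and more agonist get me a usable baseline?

The likeliest culprit is the triple HA. In that position it all but removes the peroxide response of human TRPM2, and currents stay poor even at 0.6 mM ADP-ribose with 1 µM free calcium, so extra agonist is unlikely to help. Your blot shows only that the protein was delivered. The tag probably disturbs the neighboring NUDT9H domain, which the human channel needs to open, though the mechanism is unsettled.

Start by using site-directed mutagenesis to add a stop directly following the first epitope. Read the sequence to make sure the other two are now untranslated. This change should give you back most of the function. I would not rely on a flexible linker, which is untested.

Next, leave out the kinase and prepare single-HA, untagged and mock dishes in parallel. Repeat your peroxide imaging, and measure current density, meaning peak current over capacitance, at 0.2 and 0.6 mM ADP-ribose with equal pipette calcium. The untagged group matters because complete rescue has not been established.

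Finally, repeat the biotinylation, using more protein if the band weakens. Once the baseline holds, bring the kinase back.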